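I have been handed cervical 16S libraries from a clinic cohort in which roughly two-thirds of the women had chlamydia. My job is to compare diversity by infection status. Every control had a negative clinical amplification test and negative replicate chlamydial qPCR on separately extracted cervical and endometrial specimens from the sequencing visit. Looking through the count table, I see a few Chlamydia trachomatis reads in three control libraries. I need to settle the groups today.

When would such reads make me doubt a label? Where chlamydia is this common, a single diagnostic swab can miss enough low-burden or upper-tract infections to leave several infected women among the controls. I would then want replicate qPCR on separate specimens, and I would move anyone it confirmed.

These controls have already had exactly that testing, at both sites and from the same visit, and it was negative. I have no grounds to relabel them or order more assays. I will apply our usual background filtering and compare the groups as supplied.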